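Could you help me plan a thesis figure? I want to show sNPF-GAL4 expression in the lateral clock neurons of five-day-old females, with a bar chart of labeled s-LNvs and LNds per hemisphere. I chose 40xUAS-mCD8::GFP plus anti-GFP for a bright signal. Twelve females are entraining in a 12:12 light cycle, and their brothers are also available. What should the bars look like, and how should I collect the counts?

Each green cell requires the driver's regulatory DNA to produce enough GAL4 to raise GFP above background. That DNA may reproduce only part of the native gene's pattern, and extra UAS sites and antibodies do little where GAL4 is scarce. sNPF-GAL4 therefore can light up mushroom bodies while leaving peptide-containing clock neurons dark.

Expect both female bars to sit at about zero, far below the peptide's four s-LNvs and two LNds. In the brothers, expect each to average under 0.5 per hemisphere.

Dissect both sexes around ZT20 and chart them separately. Outline the neurons from Timeless and PDF staining, then assess GFP within the outlines, using the mushroom bodies as your positive control. Give the numbers of animals, hemispheres, identified cells and positives in the legend.

If all twelve females are negative, the 95% upper limit on the fraction with labeling is 1 − 0.05^(1/12), about 22%. For dependable pictures of these cells, pilot another driver. My forecast draws on little data from one line, so let your counts overrule it.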